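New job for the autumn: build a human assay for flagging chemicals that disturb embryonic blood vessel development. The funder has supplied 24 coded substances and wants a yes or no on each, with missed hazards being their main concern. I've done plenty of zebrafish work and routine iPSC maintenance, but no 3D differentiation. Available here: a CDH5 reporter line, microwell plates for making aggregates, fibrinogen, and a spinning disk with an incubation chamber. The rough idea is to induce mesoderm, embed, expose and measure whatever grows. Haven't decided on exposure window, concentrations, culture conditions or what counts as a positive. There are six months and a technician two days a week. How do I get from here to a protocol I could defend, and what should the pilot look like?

I'd expose fibrin-embedded aggregates across a concentration range, both with and without added growth factors. These cultures can build networks in either medium, but a chemical can abolish vessels in one and largely spare them in the other, so choosing one risks missed hazards.

1. In months one and two, establish differentiation. Start with 500 cells per aggregate, three days of CHIR99021 (titrate 6 to 12 µM) and BMP4 (30 ng/mL). Embed in 2.5 mg/mL fibrin with thrombin and aprotinin, then feed serum-free medium with or without VEGF (50 ng/mL) plus FGF2 (20 ng/mL). Image on day 6 for sprouting and day 12 for networks. Lines may differ, so if unsupplemented networks fail, use the lowest supplementation that works. If endothelium is scarce in both, try two days of VEGF (100 ng/mL) and forskolin (2 µM) before embedding.
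2. In month three, pilot sunitinib, DAPT (20 µM), an ALK5 inhibitor and two negatives, such as saccharin and mannitol, in both media. Compare exposure from day 0 versus day 5. Prefer early exposure if workable, because it covers specification.
3. Measure network area, branching, width and viability from z-stacks, scoring sheets and rounded cells separately. Use four wells per condition across three differentiations, with vehicle controls for each medium on every plate.
4. In month four, challenge the assay with about twelve blinded references, then freeze the rules. Call a reproducible, concentration-related change in either direction, in either medium, positive, starting at two standard deviations of that medium's vehicle. Flag cytotoxic positives separately.
5. Finally, test the unknowns in both media in three runs, at seven half-log concentrations up to 100 µM or solubility, with 0.1% DMSO. If workload bites, cut concentrations before dropping a medium.

If 3D remains unreliable by week ten, use monolayer differentiation with VEGF. Zebrafish can help resolve borderline calls, but agree beforehand that unresolved ones count as yes, and that no excludes neither metabolite nor flow-dependent effects.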